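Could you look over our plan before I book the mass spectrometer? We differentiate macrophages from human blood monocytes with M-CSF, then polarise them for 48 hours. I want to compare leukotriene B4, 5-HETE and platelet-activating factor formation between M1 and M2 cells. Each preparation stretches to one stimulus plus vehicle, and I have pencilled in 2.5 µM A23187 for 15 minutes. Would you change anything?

Your cells come from human monocytes, and that makes A23187 a sound choice. Brief ionophore treatment can underperform in polarised mouse bone marrow-derived macrophages, where 3 hours with 1% sterile-filtered Staphylococcus aureus-conditioned medium is a better default for broad profiling. Human macrophages generally respond well to ionophore, including by making platelet-activating factor, so keep your plan.

1. Put the cells in PBS containing 1 mM calcium chloride.
2. Add 2.5 µM A23187 for 15 minutes at 37 °C, with matched solvent in the vehicle wells of both phenotypes. Stagger additions to keep the timing equal.
3. Stop with ice-cold methanol containing deuterated standards, and use an extraction validated for all three analytes. Include the cells when measuring total platelet-activating factor, because much of it stays cell-associated.
4. Normalise to protein and compare M1 with M2 within each donor.

Reports on stimulus strength vary among labs, so check in your first donor that the cells stay viable and stimulated amounts clearly exceed vehicle. Then carry on with the remaining donors.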